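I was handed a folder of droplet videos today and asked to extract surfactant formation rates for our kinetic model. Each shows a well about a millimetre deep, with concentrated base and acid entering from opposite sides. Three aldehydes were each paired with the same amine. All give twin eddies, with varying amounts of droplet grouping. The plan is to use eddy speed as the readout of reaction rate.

Before fitting anything, I need to know whether eddy speed reports the reaction at all. These feeds could turn the eddies without surfactant, perhaps by buoyancy, and I would then be fitting rate constants to convection.

I will request runs lacking amine and runs lacking aldehyde, with feeds and depth unchanged. I will compare two-minute velocity averages and score grouping separately. If similar eddies survive both omissions, I will drop speed as the readout. Grouping may still depend on the product, but I would need to calibrate it against a chemical assay.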